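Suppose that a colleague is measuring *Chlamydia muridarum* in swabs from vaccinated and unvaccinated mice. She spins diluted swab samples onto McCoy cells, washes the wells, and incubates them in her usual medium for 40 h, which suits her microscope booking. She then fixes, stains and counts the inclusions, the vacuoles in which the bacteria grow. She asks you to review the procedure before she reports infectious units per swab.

The 40 h endpoint was chosen without reference to when progeny come out. With bacteria that grow in vacuoles, release before fixation can erase original vacuoles and seed new ones, so that the count stops representing the inoculum. Whether that affects her cultures is something she should test as follows.

1. Find when infectious progeny first reach the medium, by transferring supernatant from infected wells to fresh cells at intervals. Set the trial drug addition about two hours before that time. If release has not begun by 40 h, she can keep counting without a drug.
2. Otherwise, infect three matched sets of wells sparsely, so that individual inclusions and any clusters are easy to distinguish.
3. At the chosen addition time, fix one set as the early reference. Give the second chloramphenicol and the third vehicle. A starting concentration to try is 105 µM (34 µg/mL), which is borrowed from *Anaplasma* titration.
4. Leave both additions in place, fix those two sets at 40 h, and stain and count all three alike.

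If only the chloramphenicol wells agree with the early reference, she should adopt the drug. If all three agree and no inclusions have emptied, she can omit it. If the treated wells lose inclusions or develop secondary clusters, she should verify the drug stock and move the addition earlier. If she has no way to run the comparison, she should include chloramphenicol as a precaution.

For the swabs themselves, she should plate duplicate twofold dilutions, average four fields per dilution, and use sparse wells whose counts halve with each step. Units per mL equal the mean per field × (well area ÷ field area) × fold dilution ÷ mL inoculated. She should multiply by the volume in which each swab was collected, and compare the two groups of mice using the procedure that passed the check.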